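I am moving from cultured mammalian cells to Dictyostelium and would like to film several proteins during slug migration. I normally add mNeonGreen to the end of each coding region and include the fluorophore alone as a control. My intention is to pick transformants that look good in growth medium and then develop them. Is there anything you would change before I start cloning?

Yes, change the order. In Dictyostelium, mNeonGreen whose own C-terminus is free can look excellent during growth yet lose most of its fluorescence in slugs, so your screen could pass failing constructs. Build mNeonGreen, linker, partner wherever the partner accepts an N-terminal tag. Use Achilles wherever the tag must go last, and for your unfused control.

Results vary across labs, and reversal may not help every partner. Check both orders against an Achilles fusion under identical conditions, comparing slug brightness relative to growing cells before adding any unlabeled cells.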